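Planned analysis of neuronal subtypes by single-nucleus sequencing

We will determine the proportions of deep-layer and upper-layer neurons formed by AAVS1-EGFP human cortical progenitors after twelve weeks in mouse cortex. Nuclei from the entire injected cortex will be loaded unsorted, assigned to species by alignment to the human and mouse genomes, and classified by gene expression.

Labeling these proportions "EGFP-positive neurons only" would wrongly narrow the result. That restriction belongs to samples chosen by fluorescence, since some human neurons in such grafts show little or no EGFP, according to descriptive histology without counts.

Here, collection ignores fluorescence and sequence establishes human origin. Dim neurons therefore enter on the same terms as bright ones, whatever makes them dim. We will apply standard quality filters, annotate the human neuronal clusters, and report each animal's subtype proportions for graft-derived neurons as planned.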